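Equal doses of the inducer doxycycline, I read, need not give equal amounts of an introduced protein. Cells stripped of the cofactors CBP and p300 can make more, which may disguise a drop in how well each molecule binds chromosomes.

MG132 can push the other way. Although it is added to prevent protein breakdown, long, strong exposure can leave less of an introduced protein, through an unexplained fall in its transcript. Each drug tampers with what the assay assumes is constant.

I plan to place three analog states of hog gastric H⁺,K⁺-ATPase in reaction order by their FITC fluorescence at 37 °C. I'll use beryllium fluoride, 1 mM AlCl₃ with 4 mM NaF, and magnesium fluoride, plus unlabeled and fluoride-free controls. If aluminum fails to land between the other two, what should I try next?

I too am assuming a constant, my probe's performance, and a reagent that changes it will distort the comparison. Dye brightness replaces protein supply here, and aluminum fluoride replaces the drugs. Its strong, apparently nonspecific quenching would suggest an outlying conformation. Only the pattern carries over, so matching protein amounts won't help.

I should abandon aluminum's trace even if my controls look clean, since neither contains dye plus complex. I'll pursue that state through structure or radiolabeled antagonist binding. Then I'll make true E2P phosphoenzyme with 5 mM MgCl₂ and 5 mM phosphate, and judge beryllium and magnesium fluoride against its expected rise of roughly 8%.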